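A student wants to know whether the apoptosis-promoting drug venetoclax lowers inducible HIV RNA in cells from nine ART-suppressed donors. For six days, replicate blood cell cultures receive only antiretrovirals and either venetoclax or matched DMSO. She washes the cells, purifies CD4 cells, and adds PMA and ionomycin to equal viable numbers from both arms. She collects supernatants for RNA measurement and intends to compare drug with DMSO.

**Question 1. PMA is a PKC agonist. Does she need another arm to measure whether it has dampened the response?**

She does not. That concern arises when cells receive an agonist during pretreatment and are later stimulated again. The first exposure can lower the second response in some donors, possibly leaving a killing agent little to remove. Evidence for this is limited, so such experiments should check each donor with vehicle and agonist-only pretreatments.

Her cells first meet PMA at the readout. No earlier stimulation could have depleted or desensitized the responsive cells, so her comparison of drug with DMSO is the right one.

**Question 2. How should she carry out the analysis?**

She should first confirm from her counts that viable CD4 input was equal, since venetoclax can also kill uninfected cells. Next, she should check that each donor's DMSO cultures are well above the RNA quantification limit, leaving room to see a decline.

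For each donor, she should take the median RNA in each arm, calculate percentage reduction as 100 × (1 − drug/DMSO), and compare the replicates with a rank-sum test. She can then assess the overall effect with a signed-rank test on the donors' log ratios. She should show all nine donors individually and together, marking any with weak control signal. There is no agonist pretreatment effect by which to group them.

**Question 3. What can she conclude from a decrease, or from no change?**

A decrease means that the surviving CD4 cells released less HIV RNA on stimulation. It does not prove that infected cells died, which requires separate evidence. No change, given adequate control signal, means that the drug did not detectably reduce inducible RNA at this dose and duration. She should report that plainly, without attributing it to prior agonist exposure.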